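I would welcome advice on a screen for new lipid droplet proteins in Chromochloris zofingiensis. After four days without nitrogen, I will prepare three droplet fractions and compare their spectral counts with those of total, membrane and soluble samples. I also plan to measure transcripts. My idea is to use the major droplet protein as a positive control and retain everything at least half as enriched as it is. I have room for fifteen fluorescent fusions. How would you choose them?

Do not tie the threshold to that protein. Its counterpart in Lobosphaera incisa is abundant in droplet fractions with ratios near one, yet targets droplets when expressed in tobacco pollen tubes. Should yours be flat too, your threshold would admit unenriched background, while a conventional enrichment requirement would remove the coat protein itself.

Begin by asking whether other expected droplet proteins rise relative to the controls and chloroplast and cytosolic markers fall. If they do, the preparation is usable even with a flat coat protein. If nothing moves, redo it.

Take proteins with at least two peptides that appear in all three droplet samples. A reasonable rule then accepts any one of these: the top 10% by counts divided by protein length, over tenfold enrichment against any control, detection solely in droplets, over fivefold transcript induction, or lipid-related homology. Insist on neither induction nor a hydrophobic anchor.

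I would try about twelve abundant proteins that are enriched or coat-like, plus three chosen on abundance alone, which may well fail. Score all fifteen against a neutral lipid stain, and list those that localize.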